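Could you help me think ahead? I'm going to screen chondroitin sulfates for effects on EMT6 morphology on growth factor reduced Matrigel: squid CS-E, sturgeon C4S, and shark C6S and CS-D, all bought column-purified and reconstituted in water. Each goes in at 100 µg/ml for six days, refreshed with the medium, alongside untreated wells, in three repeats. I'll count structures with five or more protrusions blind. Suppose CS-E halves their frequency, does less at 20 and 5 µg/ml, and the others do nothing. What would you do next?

My first thought is to ask what else goes into those wells. Water from a 10 mg/ml stock would dilute the medium by only 1%, and the inactive preparations share that handling. CS-E also binds cations, but 100 µg/ml supplies roughly half a millimolar of weakly binding charge in competition with abundant sodium. Neither should halve protrusion frequency.

Next I wonder about the squid preparation. Column purification can leave other glycosaminoglycans or bound protein, and an impurity would give a dose response too. It would have to be potent at perhaps a few µg/ml or less. That is possible, though I think CS-E itself is likelier.

Then there is the Matrigel, which contains laminin and residual growth factors that highly sulfated chains can bind. CS-E could act there as well as on the cells. That would still be a real effect, but the inactive comparators wouldn't establish a requirement for the E motif, because they generally carry less sulfate and may differ in chain length.

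I would take the result as a dose-dependent effect particular to CS-E within this panel, and pursue it. My next experiment would compare intact CS-E with chondroitinase ABC-digested CS-E, confirming digestion, inactivating the enzyme and including mock-digested and enzyme-only controls. I would expect digestion to remove the activity. Alongside, I would test a second CS-E source and heparin, and record structure size and viability, since smaller colonies may have fewer protrusions. If that holds, I would move to an invasion assay and expression profiling.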